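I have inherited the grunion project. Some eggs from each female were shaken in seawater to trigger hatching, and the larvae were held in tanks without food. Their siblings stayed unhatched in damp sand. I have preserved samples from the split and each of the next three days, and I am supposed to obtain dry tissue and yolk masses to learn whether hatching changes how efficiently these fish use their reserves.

I should inspect both groups' guts before anything enters the drying oven. Under the microscope, I will score yolk, foreign particles and feces separately. Within two days, hatchlings in clear water could be swallowing and passing material that their yolk-laden siblings cannot reach, inflating apparent efficiency. The evidence I know is qualitative and from a frog, so these fish need checking directly. I will divide dry tissue gain by dry yolk loss only for samples predating ingestion, because removing a meal leaves behind any tissue it built. Later differences could reflect either food or yolk.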